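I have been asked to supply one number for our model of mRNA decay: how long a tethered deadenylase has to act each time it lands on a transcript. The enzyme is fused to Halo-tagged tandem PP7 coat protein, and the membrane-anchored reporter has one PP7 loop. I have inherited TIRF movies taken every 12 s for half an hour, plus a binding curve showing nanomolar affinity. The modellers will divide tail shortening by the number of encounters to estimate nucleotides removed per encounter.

Most people would link the enzyme spots across frames, close the gaps and average the track lengths. But tandem PP7 typically leaves a loop within a few seconds in cells, whatever the binding curve suggests, and another copy follows. My linked tracks would string several enzymes together, greatly inflating both encounter length and nucleotides per encounter.

So I need new movies. I will label sparsely with about 1 nM ligand, expose for 100 ms and start with frames 0.3 s apart, aiming for a tenth of the mean dwell. I will barely bridge gaps, then fit the on-times, allowing for undetectably short visits and truncated tracks. If dwell holds steady across laser powers and falls with a weaker loop, I can read signal loss on a visible RNA as departure.

I cannot simply borrow the 3.6 s typical of the coat protein alone, since the deadenylase might grip RNA itself. I must also warn the modellers that sparse labelling hides most arrivals, so counting encounters needs the labelled fraction. To confirm tethering, I will separately use 100 nM ligand and 2 s frames, requiring one 8 s colocalisation within 5 min.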